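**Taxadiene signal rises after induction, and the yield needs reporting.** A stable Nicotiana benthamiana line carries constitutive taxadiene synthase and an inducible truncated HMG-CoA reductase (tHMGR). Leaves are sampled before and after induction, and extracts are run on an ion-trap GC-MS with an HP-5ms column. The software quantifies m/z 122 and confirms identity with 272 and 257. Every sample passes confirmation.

**Possible cause:** HMGR, and tHMGR far more strongly, raises a host compound eluting about 0.1 minute before taxadiene. It also gives m/z 272, 257, 122 and 107, so confirmation can pass while taxadiene stays unchanged.

**Check:** Induce tHMGR in plants lacking the synthase. Uninduced leaves cannot substitute, because induction creates the interference. Acquire full scans and inspect the peak front for m/z 218, 203, 175 and 147.

**Remedy:** Change the ramp or column until mixed synthase-only and tHMGR-only extracts separate, then integrate taxadiene alone. If they stay merged, report the effect as undetermined.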